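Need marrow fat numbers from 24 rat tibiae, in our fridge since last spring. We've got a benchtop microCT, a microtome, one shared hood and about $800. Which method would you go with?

I'd use paraffin sections with H&E and measure the empty adipocyte outlines. That gives you fat area fraction, cell number and cell size, even if some lipid has been lost in storage. Osmium microCT is less attractive here because it penetrates whole rat tibiae poorly, and it would tie up your shared hood with a very toxic reagent.

First check what the bones are sitting in. Formalin is fine, as is PBS or 70% ethanol after fixation, provided nothing has grown in it. If they were never fixed, the marrow will have degraded and you'll need new tissue. Take two bones through the whole process before committing the rest.

If you want bone measurements, scan before decalcifying. Then cut each tibia across the shaft to let solutions in, and rock it in at least 20 volumes of 10 to 14% EDTA, pH 7.4, at room temperature, changed three times a week. Allow four to six weeks, and confirm on the microCT that the mineral has gone. If you're rushed, 10% formic acid takes about a week, though it can compromise later immunostaining.

Cut 5 µm longitudinal sections at three central levels about 100 µm apart. Working blind, measure the same region in each, say 1 to 4 mm below the proximal growth plate, using Fiji or QuPath with MarrowQuant, all free. Report adipocyte area as a percentage of marrow area, averaged to one value per rat. Check the masks by eye, because sinusoids and tears can pass for fat cells. Perilipin staining on a few slides will settle doubtful cases.

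Expect roughly $300 to $500 in consumables and about two months. If you can't embed in house, get a core's quote for embedding only and cut the blocks yourself. I'd choose osmium only if you need 3D distribution and the bones have never been in alcohol, and then I'd stain short segments.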